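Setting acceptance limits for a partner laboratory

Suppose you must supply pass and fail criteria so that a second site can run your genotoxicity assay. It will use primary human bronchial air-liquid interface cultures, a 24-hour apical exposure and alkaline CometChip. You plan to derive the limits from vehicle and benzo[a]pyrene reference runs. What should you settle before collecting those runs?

Settle the repair inhibitor concentrations first. Copying 1 mM hydroxyurea and 10 µM cytarabine from a monolayer procedure increases vehicle damage in this tissue, and your limits would then enshrine that damage as normal. Specify 0.25 mM and 2.5 µM, supplied basally from dosing until harvest, with 0.57 µg/cm² benzo[a]pyrene as the reference.

If vehicle values look high, check the inhibitor dilution before widening the limits. About 20% tail DNA is ordinary with the lower pair, compared with 10–20% without it. Occasional runs still drift upward, so require concurrent vehicle controls.

If the reference looks negative, confirm that inhibitors were added and check the dose, since 0.23 µg/cm² is too little for a clear response. Avoid compensating with 1.14 µg/cm², which is cytotoxic alongside inhibitors.

If the partner uses other donors or media, have them titrate around the lower pair, including an inhibitor-free group.

Build the limits from runs under the final conditions, requiring a clear reference response, no added cytotoxicity from inhibitors, and controls no higher than 20–30%.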